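Two hours after stimulation, a transcript can be just as abundant in cells whose protein synthesis is blocked as in controls, although it lagged badly at one hour. It catches up, probably through stress signalling and lost repressors, and is wrongly judged independent of new protein. Any passing difference can escape an observer who arrives late.

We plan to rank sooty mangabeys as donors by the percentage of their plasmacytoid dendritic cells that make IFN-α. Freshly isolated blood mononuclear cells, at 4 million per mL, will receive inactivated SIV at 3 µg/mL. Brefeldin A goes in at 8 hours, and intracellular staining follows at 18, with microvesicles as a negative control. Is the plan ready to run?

The plan leaves the opening hours of a triggered response unrecorded, and whatever subsides in that time will be underestimated. Interferon production corresponds to the transcript's temporary lag, and adding brefeldin A corresponds to starting to look, since cytokine secreted earlier cannot be stained. Good donors could therefore be rejected as nonresponders.

One change is needed. In mangabeys, IFN-α induction by this stimulus is already strong at 2 hours and fades sooner than in rhesus macaques, so a late block can miss the burst. Unlike the transcript measurement, the harvest can stay where it is, because trapped cytokine accumulates. Keep processing the blood immediately, as a few hours' delay may sharply weaken the response. Add brefeldin A at 10 µg/mL 2 hours after stimulation, and stain at 18.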